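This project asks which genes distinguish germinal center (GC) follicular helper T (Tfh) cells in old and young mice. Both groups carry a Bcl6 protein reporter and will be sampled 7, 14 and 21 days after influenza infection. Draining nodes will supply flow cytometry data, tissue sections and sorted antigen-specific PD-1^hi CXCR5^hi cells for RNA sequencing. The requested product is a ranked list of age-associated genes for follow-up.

**Rationale.** Samples will be staged before expression is compared. The sorting gate fills before GCs form, with cells whose Bcl6 is only intermediate. The same gate holds far more Bcl6 once GCs mature. If old mice form GCs late, a comparison matched only by gate and day could mistake a difference in stage for altered GC-Tfh cells.

**Staging.**

1. GC status will be established for each age and day from GC B cell counts and imaging of GL7+ IgD-negative areas.
2. Fixed boundaries will separate antigen-specific CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates.
3. Bcl6 will be reported as mean fluorescence intensity (MFI), since both early and mature cells score positive.
4. Each mouse will receive the index (high MFI − naive MFI) / (intermediate MFI − naive MFI). We expect about 1 before GCs and much higher values at their peak. Raw MFIs will reveal whether age or time shifts the denominator.
5. A sample will qualify as GC-Tfh only if GCs are present and its Bcl6 clearly exceeds the intermediate level. This is the decisive inclusion rule. GC-Tfh frequency should also track GC B cells.
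6. After early expansion, intermediate cells will be divided into Tigit+ IL-7Rα-negative (GC-leaning) and Tigit-negative IL-7Rα+ (memory-leaning) subsets. We will verify that Bcl6 increases from Tigit-negative through Tigit+ to GC-Tfh cells. Day 7 is omitted because Tigit is then almost universal among responders.

**Comparison.** Genes will be ranked by the age effect among qualifying samples, accounting for day and treating mice as replicates. Other samples will be reported separately, with their numbers in each group.

**Limits.** Evidence for this Bcl6 pattern is mixed across laboratories, so the analyst should confirm it in a pilot at both ages. Population comparisons will not establish the fate of early cells.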